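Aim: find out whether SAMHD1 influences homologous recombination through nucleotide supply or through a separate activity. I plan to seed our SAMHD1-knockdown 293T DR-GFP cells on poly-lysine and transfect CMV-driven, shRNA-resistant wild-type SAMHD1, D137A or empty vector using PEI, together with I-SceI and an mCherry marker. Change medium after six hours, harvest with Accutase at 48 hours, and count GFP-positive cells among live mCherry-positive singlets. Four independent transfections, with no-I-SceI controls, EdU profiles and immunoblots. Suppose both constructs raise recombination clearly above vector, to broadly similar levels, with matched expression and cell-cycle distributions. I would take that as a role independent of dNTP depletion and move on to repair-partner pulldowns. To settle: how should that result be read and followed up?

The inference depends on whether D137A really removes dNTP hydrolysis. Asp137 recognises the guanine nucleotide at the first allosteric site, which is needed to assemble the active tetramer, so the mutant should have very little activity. That describes the purified protein, but does it hold in these cells? The catalytic residues are all still present, and CMV-driven expression in 293T cells supplies a great deal of protein amid abundant GTP. Such conditions could partly overcome weak activation, and a knockdown also leaves normal subunits that might help assembly. Even slow hydrolysis by so much enzyme could lower the pools over 48 hours. Findings on this differ between laboratories, so it is a risk you should test directly.

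If partial depletion is enough to raise recombination, D137A and wild type could give similar GFP counts through the very mechanism you meant to exclude. Your controls address delivery, background, expression and cell cycle, but would not expose that. A broken active site is a safer null, because abundance cannot repair it.

I would hold off on both the independence claim and the pulldowns. Add a catalytic-site mutant such as D207N at matched expression, and compare dNTP pools in sorted transfected cells across all four groups. Move on to repair partners if a mutant raises recombination while leaving dNTPs at the empty-vector level.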